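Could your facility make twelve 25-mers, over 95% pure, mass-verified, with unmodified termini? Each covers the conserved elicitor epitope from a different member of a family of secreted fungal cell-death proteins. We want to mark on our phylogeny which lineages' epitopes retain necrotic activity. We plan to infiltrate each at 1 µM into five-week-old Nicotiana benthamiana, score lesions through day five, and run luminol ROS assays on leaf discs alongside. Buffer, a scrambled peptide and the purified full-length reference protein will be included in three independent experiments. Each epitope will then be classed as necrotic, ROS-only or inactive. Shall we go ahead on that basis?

The purity, mass verification and free termini are all reasonable, and 25-mers are usually straightforward to make. Buffer and the scrambled peptide should expose infiltration damage or nonspecific peptide effects, and three experiments will show how much the plants vary. A peptide that produced lesions against those controls would be informative.

Your phylogeny depends just as much on the negatives, though. Calling an epitope ROS-only or inactive implies that a necrotic one would have produced lesions as a free 25-mer at 1 µM, and nothing you describe establishes that. Your positive control is the full-length protein, which shows only that the leaves can respond to the full-length protein.

An excised epitope can lose the conformation that gives it high affinity, and with unprotected ends it may be degraded quickly in the apoplast. A ROS burst takes minutes, whereas cell death often needs a stronger or more sustained stimulus. Necrosis could also require parts of the protein outside the epitope. You could therefore get twelve reproducible non-necrotic results from a family in which every protein kills tissue. Alternatively, if 1 µM sits near the threshold, modest differences in potency could look like evolutionary losses. The ROS assay would not resolve either case, because it shows perception without showing that exposure was sufficient for death.

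The cheapest way to find out is with the epitope from your reference protein, since you know its parent is active. Infiltrate it at about 1, 10 and 100 µM, with the scramble at matching doses and the protein alongside, and score through day five. If it gives specific lesions, we make the rest and you screen at a dose comfortably above its threshold. If it gives none while the protein works, the necrosis map should come from full-length homologues, for example by transient secreted expression, and the peptides would be worth ordering only for a map of ROS activity.

So let's start with just the reference 25-mer and its scramble, and hold the remaining syntheses until you have that result.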